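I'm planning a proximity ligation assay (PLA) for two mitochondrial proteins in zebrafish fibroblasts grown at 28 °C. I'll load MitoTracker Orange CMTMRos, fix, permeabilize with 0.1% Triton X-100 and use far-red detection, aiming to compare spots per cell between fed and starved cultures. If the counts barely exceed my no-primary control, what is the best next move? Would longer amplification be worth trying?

First remove the step that contributes nothing to the count. You're treating the cells with one reagent to see an organelle, then asking another assay to perform normally in them. When methods are stacked like this, a weak result can belong to the combination, and tuning the second method leaves that possibility untested.

Your organelle stain might be depressing the count, making a usable assay look marginal. There is a specific reason to wonder: MitoTracker Red CM-H2XRos applied before fixation can cut the number of spots seen with green Duolink detection. Nobody has established why, or whether your dye and detection reagents behave similarly.

Keep amplification unchanged for now, and run fed and starved cells both with and without MitoTracker, each with a no-primary control. Use the same z-stack settings and threshold throughout. If the dye is interfering, omitting it should widen the gap above background. If it doesn't, then optimize the PLA itself. For the real comparison, count the dye-free coverslips, and reserve stained sister coverslips for localization and mitochondrial content. Measure content by immunofluorescence instead if starvation alters membrane potential.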